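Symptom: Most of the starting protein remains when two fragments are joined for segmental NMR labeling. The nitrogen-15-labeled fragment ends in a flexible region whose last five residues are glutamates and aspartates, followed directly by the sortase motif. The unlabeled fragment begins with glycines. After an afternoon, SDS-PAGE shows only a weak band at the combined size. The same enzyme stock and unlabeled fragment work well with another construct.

Likely cause: Acidic residues just ahead of the motif can slow sortase even when the chain is fully flexible. The enzyme must recognize this site whether the incoming partner is a peptide or a whole protein. Simply incubating longer also allows more hydrolysis.

Remedy: Reclone the labeled fragment with one glycine between the acidic run and the motif, retaining the glycine after the motif. Expect the reaction to need hours at room temperature. If either fragment degrades quickly, use a ten-residue glycine-serine spacer, which can be several times faster but leaves a larger insertion.

Check: Mix the real fragments at their intended concentrations and sample half-hourly for four hours. Protein partners are rarely available in great excess, so joining may still be slower or less complete than with triglycine. Confirm conversion by intact mass, dividing product area by the summed product, substrate and hydrolysis areas, and treat this as approximate for species of different sizes. Stop at the plateau and compare the product's spectrum with the native protein's.

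Evidence for this effect is narrow and charge is not a proven cause, so run the old construct alongside.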